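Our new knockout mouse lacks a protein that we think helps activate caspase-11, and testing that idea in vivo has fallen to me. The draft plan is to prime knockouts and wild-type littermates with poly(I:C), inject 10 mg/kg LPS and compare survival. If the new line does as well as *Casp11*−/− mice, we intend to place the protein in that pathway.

Wouldn't a defect in TLR4 signaling look identical? Priming supplies caspase-11, but killing at this dose may still involve both pathways.

I'll first titrate with primed wild-type, *Tlr4*−/− and *Casp11*−/− controls, following them for more than two days. I want the minimum dose that consistently sends TLR4-deficient animals to humane endpoints while caspase-11 deficiency still helps. Around 25 mg/kg in PBS is my starting guess, though its support is thin. Even if only a quarter of *Casp11*−/− mice survive, I'll test our line there, because a milder challenge could assign our protein to the wrong pathway.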